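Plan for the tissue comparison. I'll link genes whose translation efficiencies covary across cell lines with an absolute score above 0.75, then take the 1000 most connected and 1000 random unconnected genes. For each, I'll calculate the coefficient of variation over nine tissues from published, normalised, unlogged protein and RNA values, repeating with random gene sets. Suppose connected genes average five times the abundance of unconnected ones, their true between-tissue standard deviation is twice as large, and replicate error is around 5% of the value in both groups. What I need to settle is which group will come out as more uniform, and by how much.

The coefficient of variation is the standard deviation divided by the mean. Connected genes have twice the standard deviation and five times the mean, so their true coefficient is about 2/5, or 0.4, of that for unconnected genes, taking those ratios as typical of the genes in each group.

One concern is that abundance alone could create this difference, because scarce transcripts and proteins are often measured less precisely. That would require substantially greater relative error in the unconnected group. Here the error is about 5% in both, so that explanation does not apply. Multiplying every value by five would also leave a coefficient unchanged. The lower value therefore reflects smaller proportional differences between tissues, although it does not establish that connectivity causes them.

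The shared error could still compress the contrast, since it adds approximately in quadrature. As a rough illustration, true coefficients of 0.50 and 0.20 would be observed as 0.502 and 0.206, a ratio of 0.41. True values of 0.20 and 0.08 would become 0.206 and 0.094, a ratio of 0.46. The contrast would largely disappear only if true tissue variation were around 5% or less, which is unlikely across nine different tissues.

The connected genes should come out as more uniform, with a coefficient of variation about 0.4 times that of the unconnected genes, or slightly higher after measurement error. That is roughly 60% lower, or a 2.5-fold difference, for protein and RNA wherever the stated ratios hold. Their absolute spread is still twice as large, but proportional variation is the appropriate measure of uniformity for genes of different abundance, so the planned comparison stands.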